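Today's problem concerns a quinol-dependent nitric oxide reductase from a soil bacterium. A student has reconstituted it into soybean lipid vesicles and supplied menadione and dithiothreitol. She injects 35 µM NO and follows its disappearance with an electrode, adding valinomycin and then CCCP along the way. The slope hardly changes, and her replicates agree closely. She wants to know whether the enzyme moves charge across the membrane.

A rate measured with an ionophore reflects both the loss of the gradient and whatever the compound does to the protein. An electrogenic enzyme builds a gradient that slows it down, so we expect the uncoupled rate divided by the coupled rate, the respiratory control ratio, to exceed 1. But valinomycin can inhibit this kind of reductase directly. Lose a third of the activity, and a true ratio of 1.5 reads as 1. Adding CCCP afterwards cannot help, because the valinomycin is still there. The evidence comes from one enzyme, so she must check hers.

Her first job, therefore, is to assay it in detergent, where no gradient forms. She tests each ionophore, the combination and the solvent, with her working concentrations and donor, and calculates f, the rate with ionophore divided by the rate with solvent. Then she takes fresh vesicles and uses only a protonophore with f near 1. About 10 µM CCCP is the place to start.

Next, she records separate coupled and uncoupled traces until the NO is gone, and compares slopes at the same concentration near the activity peak, typically 5–10 µM. Why so low? Above roughly 20 µM, NO can inhibit, sometimes visibly only in the uncoupled vesicles.

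Now for the controls. To exclude a gradient made by the donor, she repeats with phenazine methosulfate and ascorbate, and confirms that a non-electrogenic cytochrome c-dependent reductase shows no stimulation. To compare batches, she co-reconstitutes an aa3 oxidase and divides the ratio for NO by that for oxygen.

A reproducible value near 2 then supports electrogenicity, though it establishes neither pumping nor a proton pathway. If she still gets 1, the enzyme may be electroneutral, or its slowest step may be insensitive to the gradient. Deciding requires measuring membrane potential directly.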